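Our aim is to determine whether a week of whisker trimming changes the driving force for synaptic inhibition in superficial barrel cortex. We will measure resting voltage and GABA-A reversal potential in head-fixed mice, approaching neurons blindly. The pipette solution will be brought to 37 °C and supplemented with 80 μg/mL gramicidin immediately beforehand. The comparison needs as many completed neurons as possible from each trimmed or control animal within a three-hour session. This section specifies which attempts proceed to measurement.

The customary 30–60 minute wait for access comes from slices, and here it would spend 20–50 unnecessary minutes on each failed cell, leaving fewer neurons to compare. This preparation gives access in about 10 minutes or, reportedly, never gives usable access. In both groups, we will therefore measure driving force once series resistance stabilizes under 100 MΩ, and replace any pipette still exceeding that value 10 minutes after gigaseal formation. As this criterion reflects practical experience alone, we will plot all resistance time courses by group to check that successes arrive comfortably before it.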